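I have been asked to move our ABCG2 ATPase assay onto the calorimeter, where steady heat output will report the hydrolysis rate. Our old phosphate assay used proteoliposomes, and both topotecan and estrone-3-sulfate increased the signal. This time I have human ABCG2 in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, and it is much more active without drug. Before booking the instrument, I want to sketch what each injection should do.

I cannot carry over the liposome directions. Hydrolysis heat follows (1 − f) × empty rate + f × loaded rate, with f the drug-bound fraction. Discs speed the empty cycle, so topotecan, which probably slows closure, becomes a brake despite being transported. I will sketch less heat for topotecan and more for the smaller estrone-3-sulfate, since the fast baseline is no ceiling.

The evidence is narrow, so I will titrate both through 50 µM, include buffer and inhibitor controls, subtract dilution heats, and repeat with fresh discs and liposomes.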